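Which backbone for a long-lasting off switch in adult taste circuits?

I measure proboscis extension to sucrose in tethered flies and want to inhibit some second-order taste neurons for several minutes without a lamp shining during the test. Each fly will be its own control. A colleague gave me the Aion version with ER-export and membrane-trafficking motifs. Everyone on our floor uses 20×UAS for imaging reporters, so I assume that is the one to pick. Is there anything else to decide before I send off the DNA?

I would pick 5×UAS, for example pUAST-attB at attP2, with no translational booster. Promoter strength and trafficking have to be chosen together. Your motifs already put more of each batch of protein on the cell surface, and piling strong expression on top can alter behaviour with the lamp still off. A fly that barely extends its proboscis to begin with is a bad control for itself.

This is known from a larval nociceptive circuit, and nobody should promise you the same effect in adult taste neurons. To find out, run a sucrose concentration series on retinal-fed flies kept in darkness, alongside both parental genotypes and flies given no retinal. Do that before trying blue light, because even a compromised line can show convincing inhibition.

If the curves differ, look for light leaks and then lower expression. If they match but inhibition is poor, check light delivery through the adult cuticle before moving to a stronger vector. Finally, use separate flies to verify that suppression lasts through your test and that 595 nm light reverses it.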